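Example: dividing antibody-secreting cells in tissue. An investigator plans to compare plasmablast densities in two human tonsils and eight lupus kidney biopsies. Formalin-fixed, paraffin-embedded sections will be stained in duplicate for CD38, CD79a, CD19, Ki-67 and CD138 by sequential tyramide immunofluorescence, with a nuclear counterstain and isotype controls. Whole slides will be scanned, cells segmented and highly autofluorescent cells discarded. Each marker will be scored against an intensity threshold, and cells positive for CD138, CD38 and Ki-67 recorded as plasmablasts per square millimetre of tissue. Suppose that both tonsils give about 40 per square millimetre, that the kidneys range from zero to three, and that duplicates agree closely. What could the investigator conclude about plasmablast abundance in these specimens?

The tonsil density is about thirteen times that of the richest kidney. Close duplicates show that the measurement is repeatable, but any bias that differs between the tissues would be repeated too.

One candidate is the CD138 requirement. Early plasmablasts can lack CD138, and the missed fraction need not be the same in tonsil and kidney, so it cannot be assumed to cancel. To erase the difference, however, the rule would have to miss over 90% of kidney plasmablasts even if it captured every tonsil one. That is unlikely, since antibody-secreting cells in inflamed kidney commonly stain well for CD138 in paraffin sections. Tonsil, where these cells are being generated, probably contains at least as large a share of immature, CD138-negative forms. Including them could raise the absolute counts appreciably but should preserve the contrast.

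The surrounding tissue also differs. Renal tubules and tonsil epithelium express CD138 and can contain Ki-67-positive cells, so spillover from a neighbouring CD38-positive cell could create false triple positives. A few such events would matter at kidney densities, but removing them would widen the gap. Closing it would require nearly all tonsil calls to be false, which is implausible in an organ rich in real plasmablasts. Morphology and the existing CD79a channel can confirm their identity.

Finally, kidney is more autofluorescent, so the exclusion step could discard more real cells there. It mainly removes tubular cells and erythrocytes, though, and is unlikely to remove nine in ten plasmablasts.

The investigator can conclude that plasmablasts, defined as CD138, CD38 and Ki-67 triple-positive cells, are sparse or undetected in these kidney biopsies and at least roughly tenfold denser in these two tonsils. A zero means none were found in the small area sampled. The result concerns density per tissue area and leaves open the abundance of non-dividing plasma cells.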